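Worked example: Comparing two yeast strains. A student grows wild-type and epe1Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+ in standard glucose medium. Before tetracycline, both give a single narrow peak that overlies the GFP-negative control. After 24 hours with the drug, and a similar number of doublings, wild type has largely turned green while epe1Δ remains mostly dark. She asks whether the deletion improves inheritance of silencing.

The two starting peaks coincide with each other and with the GFP-negative control. By this readout, the strains were comparably silenced when the tether was released, which is the condition the assay requires.

Trouble arises when a perturbation weakens silencing beforehand, as limited evidence suggests git3Δ and low glucose do at this reporter despite lowering Epe1. Later differences then mix initial silencing with maintenance, and dividing by the starting fraction cannot separate them. The student's cultures show no such shift, so the standard analysis applies.

She should place the off gate at the 99th percentile of the GFP-negative cells and keep it fixed. For each independent culture, retention is the off fraction at 24 hours divided by the off fraction before tetracycline. With nearly all cells initially off, the denominator is stable and retention will be close to the final fraction itself. Similar doubling counts also exclude slower division as the explanation.

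She can report the higher retention in epe1Δ as improved inheritance of silencing. No preliminary sorting or second reporter is needed.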